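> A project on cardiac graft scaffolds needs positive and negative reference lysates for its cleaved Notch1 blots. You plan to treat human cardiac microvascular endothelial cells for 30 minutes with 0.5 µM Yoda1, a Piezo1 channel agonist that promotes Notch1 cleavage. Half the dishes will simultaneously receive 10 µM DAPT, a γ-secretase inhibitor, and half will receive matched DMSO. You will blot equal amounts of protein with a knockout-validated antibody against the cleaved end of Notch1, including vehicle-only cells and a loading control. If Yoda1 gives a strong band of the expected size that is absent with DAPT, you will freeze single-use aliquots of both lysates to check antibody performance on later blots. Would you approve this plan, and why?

What I need from these lysates is modest: one must contain cleaved Notch1 and the other must lack it, so that later blots can show whether the antibody still works.

My first doubt is adding DAPT at the same moment as Yoda1, since inhibitors are often given a head start. Some cleavage might occur before it takes effect, and intracellular domain made earlier might survive thirty minutes. But DAPT enters cells readily, γ-secretase acts only after the preceding ADAM cut, and the released fragment is known to turn over quickly. More decisively, I will freeze the lysates only if the band is absent with DAPT. Incomplete inhibition would show itself before I banked anything.

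Could the Yoda1 dose be too low, or the exposure too brief? That is possible in any particular endothelial culture, but the requirement for a strong band covers it. Yoda1 might also act partly outside Piezo1, which would matter for a mechanistic claim. I am making none, and the fragment is an equally good reference however its cleavage began. The same goes for any activation caused by cell contact or handling, which the vehicle-only lane would reveal anyway.

Might the band be something else? The antibody is knockout-validated and recognises the cleaved end, and the band must both run at the expected size and vanish when γ-secretase is inhibited. An impostor meeting all those conditions is very hard to imagine. An empty negative lane could reflect missing protein, but equal loading and the loading control exclude that.

That leaves storage and later use. Single-use aliquots already avoid repeated thawing, which is the main preventable cause of deterioration. Cells on scaffolds may behave differently from cells in dishes, but these samples only have to report on detection, so they need not mimic the grafts.

None of my doubts survives the design and its acceptance rule. I am confident that a pair of lysates passing this test will serve the purpose, and I approve the plan as written.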